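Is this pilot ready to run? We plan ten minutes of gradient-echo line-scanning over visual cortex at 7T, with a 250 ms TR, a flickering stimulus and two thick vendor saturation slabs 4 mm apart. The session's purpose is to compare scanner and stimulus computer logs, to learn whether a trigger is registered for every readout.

Best answer: You are defining a narrow opening between wide suppressed regions, an arrangement that often disappoints. Wide bands have gradual edges, so tissue beyond the displayed opening still contributes. Your +4 mm gap might give 7–9 mm, or more on a scanner that needs overlapping slabs to get that narrow. In a laminar experiment this mixes outside tissue into the depth profile, and justifies stepping the gap down while watching the centre signal.

To mislead you, though, the extra tissue has to enter the quantity being judged, and you are judging timestamps. The line may well be broad, but the sequence sends the same triggers at the same moments whichever tissue supplies the echo.

Run it with the slabs as planned. Ten minutes should give 2,400 readouts, so confirm that both logs contain that many events, spaced 250 ms apart.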